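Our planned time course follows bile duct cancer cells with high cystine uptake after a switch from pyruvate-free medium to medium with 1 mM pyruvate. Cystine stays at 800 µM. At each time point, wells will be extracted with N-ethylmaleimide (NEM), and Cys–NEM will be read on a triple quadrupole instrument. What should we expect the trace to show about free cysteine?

We expect no fall in Cys–NEM, although free cysteine may drop. In these cells pyruvate binds cysteine as 2MTDC, an adduct that NEM extraction depletes before any instrument sees the sample. Because pyruvate must change, each time point will include parallel wells extracted in plain 80% methanol for 2MTDC and triose phosphates. We expect 2MTDC to rise and cysteine's irreversible triose phosphate conjugates to fall. That fall will count only as support for lower free cysteine, and only if triose phosphates and export hold steady. We will report Cys–NEM as chemically available cysteine, with 2MTDC alongside.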